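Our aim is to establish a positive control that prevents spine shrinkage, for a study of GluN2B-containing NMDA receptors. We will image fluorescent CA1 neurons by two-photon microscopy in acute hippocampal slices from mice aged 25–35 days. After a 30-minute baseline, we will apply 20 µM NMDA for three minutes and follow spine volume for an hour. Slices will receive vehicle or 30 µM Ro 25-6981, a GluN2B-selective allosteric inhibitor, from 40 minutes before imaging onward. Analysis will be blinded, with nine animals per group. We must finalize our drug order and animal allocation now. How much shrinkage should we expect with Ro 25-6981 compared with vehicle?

The tempting forecast is that inhibiting GluN2B will prevent shrinkage, but that depends on which receptor function the spine needs. Ro 25-6981 is classed as an inhibitor because it reduces current. It binds between the GluN1 and GluN2B amino-terminal domains and lowers channel opening, while leaving the glutamate site available to NMDA. NMDA receptors can drive spine shrinkage without ion flow, through agonist-induced conformational signalling involving their cytoplasmic tails and p38 MAP kinase. A receptor carrying Ro 25-6981 could therefore pass little current and still deliver the shrinkage signal. The drug might disturb that conformational change too, but its effect on current does not establish this.

Could exposure be inadequate? Thirty micromolar is far above the concentration needed at sensitive receptors, and pretreatment plus baseline gives 70 minutes for penetration, so I dismiss that. Selectivity becomes less secure at this dose, but that would mainly complicate interpreting a block.

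Age matters somewhat more. By 25 to 35 days, CA1 neurons express substantial GluN2A, including receptors containing both GluN2A and GluN2B, which this drug inhibits incompletely. Bath NMDA reaches all of these, so even a calcium-dependent component could survive. That also points towards continued shrinkage. Blinding and nine animals per group are reasonable for detecting near-complete prevention, but cannot make an unsuitable control work.

A competitive glutamate-site antagonist avoids both difficulties. D-AP5 prevents NMDA binding across these subtypes, stopping both current and agonist-driven conformational signalling. It would not establish GluN2B involvement, but the positive control only needs to prevent shrinkage reliably.

I expect roughly as much shrinkage with Ro 25-6981 as with vehicle. Partial protection is possible, but I am fairly confident that it is too risky as the positive control. Order D-AP5, use it at 50 µM on the same schedule, and allocate the nine positive-control animals to it alongside the nine vehicle animals.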